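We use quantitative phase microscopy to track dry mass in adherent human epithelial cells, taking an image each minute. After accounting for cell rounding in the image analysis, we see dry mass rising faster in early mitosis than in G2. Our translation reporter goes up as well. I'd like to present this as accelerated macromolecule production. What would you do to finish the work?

Dry mass includes solutes, so uptake during mitotic swelling could steepen your curve even though translation rises too. Image again with vehicle or the swelling inhibitor EIPA, starting at 10 µM, one to four hours before mitosis. Keep it present. This control has little testing across systems, so confirm that it curbs swelling and preserves G2 growth. Compare mitotic-to-G2 ratios of mass-normalised slopes, and measure translation under both treatments. If translation holds steady, take the inhibited slope as the better biosynthesis estimate and label the difference swelling-associated. If translation declines, you cannot apportion the rise.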